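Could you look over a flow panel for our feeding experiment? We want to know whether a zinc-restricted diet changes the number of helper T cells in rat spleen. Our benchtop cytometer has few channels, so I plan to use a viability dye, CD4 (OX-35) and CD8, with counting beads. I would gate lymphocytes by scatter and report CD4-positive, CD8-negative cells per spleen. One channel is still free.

Put CD3 or TCRαβ in that channel, and count only CD4 cells that also carry it. Unlike their mouse counterparts, most rat marginal zone B cells express CD4, nearly half at about T-cell brightness. They are plentiful, so your present gate would overcount T cells, and tightening it around bright events would not fix that. A diet that shrank the marginal zone could even look like helper T-cell loss. The evidence covers few strains, so check yours by examining CD4 on CD45RA-positive, HIS57-bright cells in a spare tube.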